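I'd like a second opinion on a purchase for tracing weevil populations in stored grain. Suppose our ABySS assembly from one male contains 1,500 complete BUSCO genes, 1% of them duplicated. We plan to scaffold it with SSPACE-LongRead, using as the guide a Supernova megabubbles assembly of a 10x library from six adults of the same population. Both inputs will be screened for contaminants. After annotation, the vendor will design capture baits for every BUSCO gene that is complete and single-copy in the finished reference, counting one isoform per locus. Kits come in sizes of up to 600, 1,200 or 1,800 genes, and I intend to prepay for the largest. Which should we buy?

The kit size depends on how many genes remain single-copy after scaffolding. The starting figure is about 1,485, so the largest kit makes sense if scaffolding only orders and joins contigs, using each once.

Contamination is a small threat because both inputs will be screened, and isoforms cannot inflate duplication when only one is counted per locus. Misjoins might break some genes, but hardly the 285 needed to change kit size.

The guide is more troubling. Megabubbles output writes alternative haplotype arms as separate records, and six adults contribute up to twelve haplotypes, so many loci could appear more than once. SSPACE-LongRead will treat these records as long reads. That would be harmless if each ABySS contig could be placed only once, but the program can reuse contigs that it interprets as repeats. Alternative versions of a region can therefore produce parallel scaffolds carrying the same genes. The 1% duplication was measured before this step, and contaminant screening would not notice extra weevil sequence.

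Those genes would still score as complete, and contiguity would look better, but the vendor's single-copy rule would exclude them. Duplication of just over a fifth would bring the count below 1,200, and 60% would bring it to 600. Since redundancy in a pooled guide could extend across most of the genome, crossing the first threshold seems likely and crossing the second somewhat more likely than not.

The pipeline as written would therefore probably fill only the 600 kit, although the missing targets would be perfectly good genes. The better course is to withhold prepayment, scaffold with a single pseudohaplotype purged of redundant copies, and rerun BUSCO on the result. Buy the 1,800 kit only once that reference shows more than 1,200 complete single-copy genes.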